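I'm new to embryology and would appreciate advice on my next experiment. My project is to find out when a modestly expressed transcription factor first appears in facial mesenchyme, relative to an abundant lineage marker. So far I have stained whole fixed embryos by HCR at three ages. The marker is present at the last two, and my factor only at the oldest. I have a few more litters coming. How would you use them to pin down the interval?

I would spend them on fresh-frozen sections, since the interval may not exist. A transcript that starts faintly can escape detection in a whole face, which hands the abundant marker an artificial head start. More whole embryos would repeat that bias. Adding probe or finding your factor elsewhere in the body would not settle it either.

Stage the new embryos by their anatomy and freeze the heads in OCT straight away, without fixative. Take 12–20 µm sections right through the region. Only then fix them, using cold 4% paraformaldehyde for roughly 15 minutes, followed by an ethanol series and HCR for both genes together. Give your factor the cleanest channel.

Prioritize your two younger ages, and go earlier if needed. Believe a signal when it beats the no-probe control on neighboring sections in several animals. Report each first detection with its preparation, leaving the order open if they coincide.

The evidence for this effect is slim and may not extend to your gene, so compare the slides with your existing images.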